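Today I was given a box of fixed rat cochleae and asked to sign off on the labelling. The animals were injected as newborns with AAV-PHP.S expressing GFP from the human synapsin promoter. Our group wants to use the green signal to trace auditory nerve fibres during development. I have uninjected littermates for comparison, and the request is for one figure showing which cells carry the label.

A quick ganglion picture captioned "neuron-specific" could overlook a whole row of green inner hair cells. This capsid and promoter can label most of them in neonatally injected gerbils. I cannot assume rats match, so I must look. Thin mid-modiolar sections would offer too few hair cells. Instead I will decalcify and make roughly 220 µm slices perpendicular to the modiolus, preserving rows alongside their neurons. After confirming that calretinin and parvalbumin identify these cells at our ages, I will count GFP-positive and total cells of both kinds in confocal stacks.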